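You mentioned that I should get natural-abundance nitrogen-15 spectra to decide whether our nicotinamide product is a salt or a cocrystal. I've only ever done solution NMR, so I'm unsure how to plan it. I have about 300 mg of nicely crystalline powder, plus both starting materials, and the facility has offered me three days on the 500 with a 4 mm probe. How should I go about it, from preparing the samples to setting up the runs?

Use nitrogen-15 cross-polarisation with magic-angle spinning (CP-MAS) to compare the ring nitrogen in your product with that in nicotinamide. Protonation moves it upfield by roughly 80 to 120 ppm, whereas cocrystal hydrogen bonding usually gives a few tens at most.

1. Pack about 80 to 100 mg of each into 4 mm zirconia rotors, tamping evenly. Avoid hard grinding at this stage, as it can change the form. The coformer only needs a nitrogen spectrum if it contains nitrogen.

2. Have the facility set the magic angle, CP match and decoupling. Labelled glycine is convenient for setup and referencing, at about -347.5 ppm relative to nitromethane.

3. Measure each sample's proton T1 by saturation recovery and use about 1.3 times that as the recycle delay, since the protons supply the signal. Pure nicotinamide can need minutes, as may your product, so do this before your slot if possible.

4. If T1 is hundreds of seconds or more, dry ball-mill 100 mg with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes. The paramagnetic copper can cut T1 to about a second while preserving the crystal form. Your product may not tolerate milling, and copper can bind the ring nitrogen, so use this portion only if its powder pattern and carbon shifts match untreated material. Then remeasure T1 and reset the delay.

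5. Take quick carbon spectra to check the product for leftover starting materials.

6. For nitrogen, start with 8 kHz spinning, a 5 ms ramped contact and 70 to 80 kHz SPINAL-64 decoupling. Cover at least 500 ppm and keep acquisition to about 30 ms, because solution-length acquisitions at this power can damage the probe.

7. Allow half a day for setup, a day and a half for the product and a day for references. Save in blocks of an hour or two so you can stop when the peaks are clear.

Expect the amide near -275 ppm, a neutral ring nitrogen around -70 to -120 ppm and a protonated one around -170 to -200 ppm. If you see only the amide, try an 8 ms contact, within probe limits, as unprotonated nitrogen polarises slowly.

For an intermediate shift, repeat with a contact of about 0.3 ms, which favours nitrogen with an attached proton. If relaxation makes the nicotinamide reference impractical, use a published solid-state value, checking its reference scale. Should the product remain ambiguous, try single-crystal diffraction if you can grow crystals, or nitrogen XPS if you can't.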